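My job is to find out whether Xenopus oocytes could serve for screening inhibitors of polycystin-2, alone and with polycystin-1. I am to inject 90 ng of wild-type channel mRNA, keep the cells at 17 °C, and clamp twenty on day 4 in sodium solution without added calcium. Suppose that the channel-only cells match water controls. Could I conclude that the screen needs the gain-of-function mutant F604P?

I would be judging capacity from one look, timed by what suits other proteins. Anything that builds gradually spends a while below detection, indistinguishable from nothing. Phage selection has this problem: rare sugar-binding clones may gain so little per round that the customary three rounds turn up none.

My four days are those three rounds. Wild-type polycystin-2 is undetectable at days 3–5 even with 90 ng, perhaps because surface channels accumulate slowly. Flat traces would have me abandoning a usable target.

The replacement could mislead me too. Polycystin-1 with a kappa signal peptide roughly doubles wild-type current, yet reduces inward current through F604P, so hits against that pair might not transfer.

I'll keep wild type at 90 ng, inject spares, and book day 7, when it can give measurable current alone. Since old oocytes may leak, I'll include same-age water controls and a group co-injected 1:1 with dominant-negative D643K, which should suppress genuine channel current.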